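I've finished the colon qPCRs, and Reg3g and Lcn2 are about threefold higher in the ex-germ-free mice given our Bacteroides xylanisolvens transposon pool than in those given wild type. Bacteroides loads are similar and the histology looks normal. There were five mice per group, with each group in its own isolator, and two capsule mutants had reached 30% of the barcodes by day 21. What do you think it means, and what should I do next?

It could be a mild epithelial response to the capsule mutants, but you can't yet separate that from a contaminant or an isolator effect. With one isolator per treatment, you effectively have one replicate of each.

Altered capsule could expose surface molecules or let bacteria sit closer to the epithelium, which would fit higher Reg3g and Lcn2 with similar loads and normal histology. However, the mutants might have expanded because they tolerate that response, without causing it.

I'd proceed in this order:

1. Check faeces from both isolators and both inocula for contaminants by culture and 16S sequencing, since a stray organism could easily cause a threefold change. If the pool was made by conjugation, the E. coli donor may have survived selection, even without diaminopimelic acid (DAP), and Bacteroides counts would miss it. Run E. coli qPCR on your day 21 DNA, and plate the pool and faeces aerobically, with and without DAP if the donor needs it. If it grows, remove it from the pool with a different counterselection, then recheck purity and barcode diversity.
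2. Measure lipocalin-2 by ELISA in any stored faeces. A rise that follows the mutants' expansion supports your capsule lead.
3. Look at barcodes mouse by mouse. Enrichment of independent insertions in the same genes across cages supports selection, whereas lone barcodes suggest a bottleneck or secondary mutation.
4. Compare wild type, each mutant and a verified donor-free pool for 21 days, using at least three separately sealed cages per group and analysing by cage.

If a mutant reproduces the effect, confirm it with a clean deletion and complementation, since insertions can affect downstream genes or shift expression to another capsule locus. If only the pool does, look at its other members. Save some unflushed colon in Carnoy's fixative so you can measure bacterial distance from the epithelium by FISH.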